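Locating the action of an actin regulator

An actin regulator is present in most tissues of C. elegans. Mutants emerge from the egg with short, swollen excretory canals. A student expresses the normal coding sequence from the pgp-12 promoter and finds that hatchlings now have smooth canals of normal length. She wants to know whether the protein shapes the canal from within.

This rescue supports cell autonomy without establishing it. Canal growth starts in embryos, where the nominally specific pgp-12 and glt-3 promoters are also active in other tissues. She should first image her promoter's reporter throughout embryogenesis, then confirm with a cleaner driver, such as T28H11.8, or with depletion confined to the excretory cell.

Depletion through the ZF1 degron requires a control carrying the tag without the driver, because endogenous ZIF-1 clears tagged proteins from the early embryonic soma. If the regulator is needed there, she should work in zif-1(gk117) animals.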